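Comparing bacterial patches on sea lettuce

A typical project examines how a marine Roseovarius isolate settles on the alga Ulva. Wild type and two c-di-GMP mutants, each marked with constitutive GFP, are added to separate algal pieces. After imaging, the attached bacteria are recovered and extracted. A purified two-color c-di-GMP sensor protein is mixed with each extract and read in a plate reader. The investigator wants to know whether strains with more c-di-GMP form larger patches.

Patch size and c-di-GMP can both be taken from the same algal pieces. The deciding consideration is where the sensor meets the sample.

When living bacteria produce a reporter whose expression increases with c-di-GMP, the strain that induces it most may aggregate abnormally on its host. Sizes must then come from separate hosts bearing plainly labeled cells, and the reporter is trusted only where morphology agrees. In this project, the sensor is added to an extract after the images have been recorded. It cannot have shaped the patches, and the cells already carry a plain label, so no additional reference group is needed.

Follow the ordinary procedure.

1. Inoculate pieces of similar size with equal numbers of bacteria, and incubate them for the same period. Include uninoculated pieces as blanks.
2. Image fields chosen by a fixed sampling rule, keeping settings constant and avoiding saturation. Use the blanks to assess algal autofluorescence.
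3. Apply one segmentation rule to the GFP channel. Record patch number and area for each piece, including pieces with no patches.
4. Recover and extract the bacteria promptly and identically, reserving a portion for a cell count.
5. Read the extracts alongside c-di-GMP standards prepared in blank extract. Subtract each channel's background, take the ratio of the channels, and convert it to concentration with the standard curve. Dilute and reread samples above the working range.
6. Multiply concentration by extract volume and any dilution factor, then divide by the number of cells extracted.
7. Plot patch area against c-di-GMP per cell, and compare strains with each independently inoculated piece as one replicate.

The chemical value is an average over the bacteria recovered from a piece, so pair it with that piece's average patch area. The resulting size ranking can be interpreted in the usual way.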